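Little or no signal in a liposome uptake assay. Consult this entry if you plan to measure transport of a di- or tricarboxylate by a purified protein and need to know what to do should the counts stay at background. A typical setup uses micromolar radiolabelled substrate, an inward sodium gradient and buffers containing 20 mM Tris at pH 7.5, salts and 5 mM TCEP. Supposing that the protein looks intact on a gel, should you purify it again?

The ingredient to notice is the reducing agent TCEP, which carries three carboxylates and is present in vast excess over your substrate. With the cysteine-free form of the bacterial transporter VcINDY, 5 mM TCEP eliminates uptake of 1 µM succinate into liposomes, probably by binding in or beside the substrate site. A fresh preparation would look just as dead in the same buffer.

For that protein, remove TCEP, cut it to 0.5 mM, or substitute 0.5 to 5 mM β-mercaptoethanol. Each choice preserves full uptake. Both reductants can increase uptake at these doses, so give all samples the same concentration.

For wild-type VcINDY and other carboxylate transporters, inhibition is unsettled, but if it occurs it will mimic a failed preparation. Leave TCEP out if the protein needs no reductant. Otherwise, proceed as follows.

1. Measure the pH of the complete buffer. TCEP hydrochloride that has not been neutralised can overwhelm 20 mM Tris.
2. Prepare a neutralised TCEP stock.
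3. Make one sample without TCEP and another with your working dose, added at every stage where you normally use it, including purification and liposome preparation.
4. Match pH, sodium and potassium between the samples, counting any ions introduced during neutralisation.
5. Measure initial uptake in both, alongside liposomes containing no protein.

If both samples transport and their rates agree, keep that dose, and switch to the neutralised stock if the old one acidified the buffer. Two samples at background do not count as agreement, and mean that you should look for another fault. If TCEP lowers uptake at matched pH, drop that dose and repeat the comparison with less TCEP or with β-mercaptoethanol. Adopt a condition that retains full activity.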